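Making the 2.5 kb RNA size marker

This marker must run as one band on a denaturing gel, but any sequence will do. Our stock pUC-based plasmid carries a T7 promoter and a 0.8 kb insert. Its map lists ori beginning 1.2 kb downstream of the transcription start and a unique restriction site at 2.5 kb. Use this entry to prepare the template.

1. Do not simply cut the stock at 2.5 kb. The pUC origin can stop roughly half of passing T7 polymerases, however complete the digest.
2. Clone at least 1.3 kb of extra DNA, free of T7 promoters, between the promoter and origin, because only 1.2 kb is currently usable.
3. End the new template at 2.5 kb with a cut or reverse primer, so transcription finishes before the origin.
4. Check a DNase-treated pilot on a denaturing gel, because stopping is hard to predict and added DNA may also cause it.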